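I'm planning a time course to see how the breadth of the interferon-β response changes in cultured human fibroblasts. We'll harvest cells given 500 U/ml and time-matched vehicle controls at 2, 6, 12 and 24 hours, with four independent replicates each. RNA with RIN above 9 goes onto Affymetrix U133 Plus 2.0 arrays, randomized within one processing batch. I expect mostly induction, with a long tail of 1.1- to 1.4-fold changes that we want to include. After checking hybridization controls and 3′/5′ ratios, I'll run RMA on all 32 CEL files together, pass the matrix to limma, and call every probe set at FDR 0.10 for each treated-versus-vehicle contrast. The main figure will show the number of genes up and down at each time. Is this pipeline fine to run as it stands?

The design itself gives me little to worry about. Time-matched vehicles absorb culture drift, randomization in one batch protects the contrasts, and limma suits four replicates. You will miss some 1.1-fold changes, so the counts will reflect detectable breadth. Several probe sets can represent one gene, but that is ordinary bookkeeping when you draw the figure.

Normalization needs more thought. With too little, differences in array brightness swamp your small effects. With a lot, real differences between samples get removed too, and RMA's quantile step goes as far as forcing every array to have the same intensity distribution. That is harmless when few genes move or when increases and decreases balance. You expect mostly induction with a long tail, so the treated distributions should really shift upward. Forcing them back would shrink the increases and push unchanged genes slightly down.

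Would that be large enough to matter? If you counted only twofold changes, I would let it go. But you are deliberately admitting changes near 10%, with no size threshold, and a bias shared by all four replicates looks like signal to limma. The FDR does not protect against it, and many true positives make the effective P value cutoff more lenient. The distortion would also grow with the breadth of induction, so your figure risks showing a wave of apparent repression just when the response peaks. I cannot tell its size in advance, and some repression may be real.

Your quality checks would not settle this, since excellent RNA and hybridization are compatible with the problem. Normalizing treated and control arrays separately would confound treatment with normalization, while a fold cutoff would discard the tail you want. What is needed is a baseline set by genes that are not responding.

So keep the experiment and limma, but change the normalization. I am confident the risk matters for this particular figure, though not that it will dominate the counts. Replace the quantile step with an intensity-dependent normalization fitted only to a large, rank-invariant set of probes, excluding known interferon-responsive genes. Because weakly induced genes can still slip into that set, test a handful of the small decreases by RT-qPCR, against an external RNA spike added per cell at lysis, before describing the downward counts as repression.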